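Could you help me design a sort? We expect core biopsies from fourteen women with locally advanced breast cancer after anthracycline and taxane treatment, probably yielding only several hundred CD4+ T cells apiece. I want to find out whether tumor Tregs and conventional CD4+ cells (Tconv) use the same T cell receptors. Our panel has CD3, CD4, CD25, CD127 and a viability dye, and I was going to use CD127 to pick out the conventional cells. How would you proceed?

Keep CD25+CD127+ cells as their own population from the start. In tumors like yours, they can resemble activated Tregs in gene expression and share clones with both Tregs and Tconv. Selecting conventional cells by CD127 alone would score their Treg-shared clones as Treg–Tconv clones, which can raise your overlap.

With so few cells, index-sort all live CD4+ T cells into plates and recover the transcriptome and receptor from each well. Use the recorded fluorescence to assign CD25− Tconv, CD25+CD127− Tregs and double-positive cells.

Next, compare these groups within each biopsy. See whether the double-positives cluster with Tregs high in FOXP3, CCR8, LAYN and CTLA4, or with the CD25− cells. Where you can spare an aliquot, add FOXP3, CCR8 and CTLA4 antibodies to your panel and compare the same gates. Two peaks would suggest a mixture.

If they match Tregs, call them Treg-like. They might be converting Tconv or established Tregs with some CD127, and since activated Tconv can briefly express FOXP3, the match proves neither lineage nor suppression.

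Then define clones by their paired receptor sequences. For each woman, let R, C and D be the sets of clones in Tregs, CD25− cells and double-positives. Calculate overlap as the number of clones in both R and C divided by the number in either. Repeat after replacing C with C and D combined. A clear change in either direction means that your finding depends on the gate. Don't expect the first value to be zero, as substantial sharing can remain.

Finally, show both values for each patient, along with cell counts and the clones that D shares with each other group. Report the double-positives separately, and count them as conventional only in biopsies where they match the CD25− cells.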